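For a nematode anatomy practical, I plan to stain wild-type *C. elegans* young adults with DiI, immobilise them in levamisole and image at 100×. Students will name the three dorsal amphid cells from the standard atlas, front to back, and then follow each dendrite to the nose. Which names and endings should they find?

Best answer: Reading identity from a stain and a position does raise a question, because the same pattern can be made of different cells when a marker is taken somewhere new. That seems to happen in *Pristionchus pacificus*. Its trio looks just like the atlas picture but is most likely ADF, ASK, ADL, with two cilia on a bulbous base at the tip of the anterior cell. People working there need the axon routes to fix the names.

Such a mix-up requires a departure from the conditions in which the map was made. You have wild-type adult *C. elegans*, the very animals for which those identities were established, and you're using the standard dye.

Use the atlas as it stands. Your answer key should read ASK in front with one cilium, ADL in the middle with two, and ASI at the back with one.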